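A crooked spine in a mouse with a "kidney-specific" gene deletion seems to show that the kidney shapes the skeleton. Yet one such deletion tool, γGT-Cre, can also act in the spine, possibly causing the deformity there, while a leg bone tests negative. A claim of specificity covers only the places where someone has looked.

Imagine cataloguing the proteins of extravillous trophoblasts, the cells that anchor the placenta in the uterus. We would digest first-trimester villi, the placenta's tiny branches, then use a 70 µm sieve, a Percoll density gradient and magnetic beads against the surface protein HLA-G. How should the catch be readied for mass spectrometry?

Once again a single tool defines the target, and anything else within its reach will be reported under the target's name. The beads are our deletion tool, and the overlooked spine is the syncytiotrophoblast, the fused, hormone-making coat of the villi. Its proteins could enter the catalogue as products of the anchoring cells.

Fragments of this coat do travel through sieve, gradient and bead selection. They stain faintly for HLA-G, which probably helps to retain them, though they may also simply get stuck. Fortunately, they are conspicuous, at about 25–80 µm across with 5–15 nuclei apiece. Put a drop of the catch under a microscope with a DNA stain to identify them. Then spread the remainder in a dish, separate them from the smaller, single-nucleus cells with a fine pipette, and count again before breaking any cells open.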